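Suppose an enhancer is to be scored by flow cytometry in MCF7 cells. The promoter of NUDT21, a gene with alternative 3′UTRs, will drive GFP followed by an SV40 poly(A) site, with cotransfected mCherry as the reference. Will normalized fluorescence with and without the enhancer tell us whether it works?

Other things being equal, fluorescence is proportional to transcripts made times the fraction processed. Fold change is therefore production gain times processing gain. A strong site such as SV40 should leave little room for the second factor.

That probably explains why, in MCF7 luciferase assays with this promoter, enhancers can lift weak-site output without lifting SV40 output. Expect the same with GFP.

Repeat both constructs with the proximal poly(A) site replacing SV40, and calculate proximal fold change ÷ SV40 fold change. Values clearly above one expose an effect without explaining it. Before declaring inactivity, also perturb the endogenous enhancer and measure resting and stimulated isoforms.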